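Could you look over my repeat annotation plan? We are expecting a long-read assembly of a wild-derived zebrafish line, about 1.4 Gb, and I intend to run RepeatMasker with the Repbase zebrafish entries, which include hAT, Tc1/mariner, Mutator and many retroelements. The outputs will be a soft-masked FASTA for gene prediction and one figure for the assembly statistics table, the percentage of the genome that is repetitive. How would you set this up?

Your library is fine as it stands, and a standard run will do the job.

The Mutator entries cause trouble when someone reports copies by superfamily. The supposedly autonomous zebrafish ones do not match Mutator transposases, so that kind of table needs each family checked against the catalytic domain first. Your outputs are a masked sequence and one overall percentage. A base gets masked and counted identically whichever superfamily name its library entry carries, so the domain check would change neither result.

1. Settle on the assembly version first, so that the mask and the gene models share coordinates. Record the RepeatMasker version, search engine and Repbase release.
2. Use the whole zebrafish library, with the Mutator entries left in. Removing them could leave repetitive sequence exposed to the gene predictor and lower your total.
3. Run RepeatMasker with -lib pointing to that library and -xsmall to put repeats in lower case. Add -gff if you want a browser track.
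4. Confirm that the masked FASTA has the same sequence names and lengths as the input.
5. Merge overlapping hit intervals and sum their lengths, so that each base contributes only once.
6. Calculate repeat content as 100 × masked bases / assembly bases. State whether the denominator excludes gaps, and whether the numerator includes simple repeats and low-complexity sequence.
7. Describe the figure as the percentage masked with that library, and archive the hit file and the command with it.

Put that percentage in your statistics table, set the gene predictor to recognise soft masking, and start it on the masked FASTA.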